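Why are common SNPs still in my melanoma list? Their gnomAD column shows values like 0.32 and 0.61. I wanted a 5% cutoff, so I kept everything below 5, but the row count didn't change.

The gnomAD column holds fractions, so 0.32 means 32%, and every value passes a cutoff of 5. Keep values below 0.05 instead, along with rows that have no frequency, since those include most true somatic mutations. If you're after somatic variants without a matched normal, 0.001 is a more usual cutoff. Use current gnomAD exomes and genomes, since older releases can leave common variants blank.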